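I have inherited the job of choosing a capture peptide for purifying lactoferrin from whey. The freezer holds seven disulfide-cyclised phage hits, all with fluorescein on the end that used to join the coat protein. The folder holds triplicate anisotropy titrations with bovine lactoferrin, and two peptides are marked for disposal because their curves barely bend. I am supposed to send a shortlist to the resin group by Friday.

What have we actually measured? These are affinities for seven dye conjugates, and triplicates would faithfully repeat any harm the dye does. I cannot assume the old fusion end is safe. Fluorescein might bump into lactoferrin or distort the ring, and multiple copies on phage might have masked a cost of attachment. The error can reach a hundredfold, although there is too little evidence to call it common.

Friday's shortlist will therefore be provisional, with both rejects marked unresolved. I will order all seven unlabelled and, budget permitting, labelled at the opposite end with the same short spacer. If moving the dye shifts Kd well beyond the triplicate scatter, I will suspect interference.

The unlabelled set matters most. I will measure it by surface plasmon resonance and rank on that. Avidity does carry poor binders through selection, so anything still weak there can go.

The resin linker is yet another attachment, so I must remeasure the winner once that is on.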